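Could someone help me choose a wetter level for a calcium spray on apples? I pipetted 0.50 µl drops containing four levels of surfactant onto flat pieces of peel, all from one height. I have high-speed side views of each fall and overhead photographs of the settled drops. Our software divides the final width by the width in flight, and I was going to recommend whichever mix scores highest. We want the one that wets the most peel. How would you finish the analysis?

Base the recommendation on the overhead photographs. Pipetting a surfactant solution can trap air in the drop, and stronger mixes may do so more often. That air widens the drop in flight without adding liquid, so your software could give its lowest score to the mix that wets the most peel.

Trace each footprint at the same time after settling, rank the mixes by mean area A, and report what each increase in wetter gains you. If you need a ratio, use √(4A/π)/Dₗ, where Dₗ = (6V/π)^(1/3) is the diameter of the liquid alone. For your 0.50 µl drops, it is 0.985 mm.

Next, look for bubbles in the flight frames. Film some surfactant-free drops, and flag any test drop that exceeds 0.985 mm by more than their scatter. If large drops look clear, weigh a batch to check delivery. Rank again using only bubble-free drops, since bursting bubbles can enlarge a footprint.

The evidence for trapped air is qualitative and comes from one surfactant on one leaf species, so let your footage show whether it affects your apples.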